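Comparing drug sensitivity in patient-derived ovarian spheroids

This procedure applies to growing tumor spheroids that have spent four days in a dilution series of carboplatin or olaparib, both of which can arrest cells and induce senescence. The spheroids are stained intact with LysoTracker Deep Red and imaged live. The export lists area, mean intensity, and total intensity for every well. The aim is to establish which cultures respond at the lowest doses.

1. Divide total intensity by each culture's vehicle value. The dye labels living outer layers, so this estimates remaining viable tissue.
2. Fit a declining curve. Searching for a senescence peak misses responses, because arrest limits size more than it increases brightness.
3. Compare cultures by the dose halfway down each drop. Include low doses, because the signal can halve before obvious death.
4. Assay ATP in those wells, looking for midpoints within roughly twofold. This reading rests on limited work in prostate lines, so ovarian cultures need their own check.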